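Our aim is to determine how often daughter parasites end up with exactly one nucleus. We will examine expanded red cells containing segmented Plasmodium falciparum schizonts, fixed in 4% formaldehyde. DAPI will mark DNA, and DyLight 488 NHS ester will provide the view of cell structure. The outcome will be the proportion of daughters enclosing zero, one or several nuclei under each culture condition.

Each score depends on seeing where one daughter ends and the next begins. The conventional stain in plain PBS emphasises dense organelles, whereas dye diluted in 3% BSA/PBS outlines the parasite, nuclear and red cell membranes. Albumin could be competing with dense structures for the dye, or it could be carrying dye to the boundaries.

We will therefore stain expanded, blocked gels with 10 µg/mL NHS ester in 3% BSA/PBS, alongside DAPI and any secondary antibodies, for 2.5 hours in the dark at room temperature. BSA must be present during this incubation, because blocking with it beforehand leaves the protein-dense pattern in place.

All conditions will share this diluent, which will be noted in every image record. A change of fixative, dye, stage or species would first require comparing both diluents on pieces of one gel.

Scorers unaware of the culture condition will follow each daughter's outline through the stack and count the DAPI-positive nuclei inside it. We will calculate the proportions for each schizont from these BSA-stained stacks.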